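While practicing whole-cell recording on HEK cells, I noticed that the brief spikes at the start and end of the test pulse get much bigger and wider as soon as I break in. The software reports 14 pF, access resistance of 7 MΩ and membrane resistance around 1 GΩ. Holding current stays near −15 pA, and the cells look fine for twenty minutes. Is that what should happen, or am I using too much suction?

That's exactly what should happen. The spikes are capacitive transients, and they grow at break-in because you are now charging the whole cell membrane through the pipette. A capacitance of 14 pF is typical for a HEK cell, and 7 MΩ access, 1 GΩ membrane resistance and a small, steady holding current for twenty minutes all indicate a good recording. Keep your suction as it is.

When you move on to experiments:

1. Cancel the fast pipette capacitance before breaking in.
2. Cancel the larger transients with whole-cell capacitance compensation, then add about 70 to 80% series resistance compensation for large or fast currents. At 7 MΩ, each nanoamp otherwise causes a 7 mV error.
3. Recheck access every few minutes, aiming for less than 20% change. If the uncompensated spikes become shorter and broader, the membrane is probably resealing, and a little gentle suction often reopens it.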